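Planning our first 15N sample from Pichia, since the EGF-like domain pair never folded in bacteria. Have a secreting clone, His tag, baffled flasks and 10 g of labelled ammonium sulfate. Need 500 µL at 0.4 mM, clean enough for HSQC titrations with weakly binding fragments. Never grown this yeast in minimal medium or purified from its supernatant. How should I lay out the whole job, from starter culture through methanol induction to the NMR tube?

Rehearse the whole process unlabelled first, because the yield in minimal medium decides how to spend your label. You need 0.2 µmol, or 2 mg for a 10 kDa protein, but aim for three times that for titrations.

1. Prepare 100 mM potassium phosphate at pH 6, 0.34% YNB without amino acids or ammonium sulfate, 0.4 mg/L biotin and 1% glycerol. Use a His+ strain to avoid supplementing histidine.
2. In 50 mL pilots, compare 2.5, 5 and 10 g/L ammonium sulfate, sampling daily for 96 h of induction. At 5 g/L, your stock covers two runs, each with 500 mL growth and 500 mL induction medium.
3. For the real run, inoculate 1:100 from a labelled minimal starter. Grow at 29 °C and 250 rpm to an OD600 of about 6 to 10, filling flasks to a fifth at most. Label both phases, since cells recycle their nitrogen.
4. Pellet and resuspend in labelled medium with 0.5% methanol replacing glycerol. Induce at 25 °C, feeding 0.5% daily, typically for 48 to 72 h. If clipping occurs, try 20 °C, as casamino acids would dilute the label.
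5. Clarify, dialyse with a 3.5 kDa cutoff into nickel binding buffer at pH 7.5 to 8, then filter, since raising the pH can precipitate salts. Wash the loaded column thoroughly and elute with 300 mM imidazole.
6. Polish by ion exchange and SEC, because pigments and mannans escape notice on gels and may confound weak binding. Reversed-phase HPLC is better if you have disulfide isomers. Check labelling, processing and glycosylation by intact mass, using Endo H if needed.
7. Exchange into 20 mM MES and 50 mM NaCl at pH 6.5 with 5% D2O. Omit reducing agents, and add calcium if your domains bind it.

Bound pigment can survive polishing. If the rehearsal sample is yellow or absorbs broadly near 400 nm, try stripping it on the nickel column with 20 column volumes of 1% LDAO detergent, then 30 without. This may not suit your domains, so check the fold by 1D proton NMR and look for residual LDAO, which could disturb fragment binding.

Check for one set of dispersed HSQC peaks before titrating. Match the pH of fragment stocks and run a DMSO control, since either can mimic weak binding.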